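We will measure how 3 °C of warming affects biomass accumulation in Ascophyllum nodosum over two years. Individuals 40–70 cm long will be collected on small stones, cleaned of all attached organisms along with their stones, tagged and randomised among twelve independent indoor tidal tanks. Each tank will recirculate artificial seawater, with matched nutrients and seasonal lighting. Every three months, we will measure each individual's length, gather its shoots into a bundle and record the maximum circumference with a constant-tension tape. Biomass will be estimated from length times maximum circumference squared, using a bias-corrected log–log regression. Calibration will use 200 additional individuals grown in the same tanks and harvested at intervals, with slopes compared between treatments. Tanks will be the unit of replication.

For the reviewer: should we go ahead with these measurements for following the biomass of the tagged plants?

Length times circumference squared approximates the volume of a bundled plant, which suits a seaweed made of many flexible shoots. It captures thickening through branching as well as elongation, and it avoids having to detach plants from their stones. The main question is whether a given bundle volume will represent the same biomass in warm and control tanks.

Warming could encourage epiphytes or attached animals, adding girth that would be mistaken for growth. Here both plants and stones are cleaned and then kept in artificial seawater, leaving little opportunity for colonisation, so I do not expect much bias from that source. Randomisation deals with initial differences in shape, light and nutrients are matched, and the constant-tension tape removes most of the operator's influence on compression. Twelve independent tanks provide true replication of the temperature treatment.

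Warming could also change the plants themselves, by altering branching, the share of volume occupied by air bladders, or the timing of receptacle growth and shedding. That would be a serious objection to an equation borrowed from field plants or fitted only at the outset. These calibration plants, however, grow in the same tanks and are harvested as the experiment proceeds, so they should undergo the same changes. Two hundred individuals should be enough to expose a substantial divergence. Harvesting them will gradually thin the tanks, but that happens under both temperatures and is shared by the tagged plants.

The one gap is in how the calibration is compared. If warmed plants were a tenth lighter for their dimensions at every size, the two log–log lines would have identical slopes and different intercepts. A comparison of slopes alone would pass them as equivalent, and a pooled equation would hide that part of the warming effect. The planned harvests already supply the data needed to address this.

I am fairly confident that the method will track standing biomass well enough to compare treatments. Go ahead with the measurements as proposed, allowing the calibration intercept to vary with treatment and harvest date alongside the planned comparison of slopes.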